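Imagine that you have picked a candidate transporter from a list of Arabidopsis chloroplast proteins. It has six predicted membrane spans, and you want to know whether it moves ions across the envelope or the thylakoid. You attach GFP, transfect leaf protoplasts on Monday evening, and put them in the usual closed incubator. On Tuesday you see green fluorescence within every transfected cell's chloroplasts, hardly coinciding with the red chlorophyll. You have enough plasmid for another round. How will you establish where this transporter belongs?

Put half of the next batch in the light. After transfection and washing, divide the cells in W5 between two plates, one illuminated and one dark, and hold both at 22 °C for 12 hours. Begin with the intensity the plants grew under, as nobody has established an optimum. Grow those plants on a reversed cycle, twelve hours on and twelve off, so that your night is their day. You will get more healthy protoplasts.

Why should a lamp matter? A thylakoid protein makes two journeys, first into the chloroplast and then to the membrane. Darkness allows the first but can interrupt the second. Tuesday's picture may therefore show a protein stuck halfway. We suspect that insertion needs the larger proton motive force generated in light, although that is unproven. We also know this behavior from only one overexpressed protein, SCY1, and its shortened forms, which is why you keep both plates.

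Now for the controls. Run a soluble stromal marker in both conditions, and check that light leaves it separate from chlorophyll. Co-transfect an inner envelope marker too, because envelope and stroma both overlap poorly with chlorophyll.

Take around sixteen cells from each condition, unmix the GFP and chlorophyll spectra if you can, and compute Pearson correlations against chlorophyll and the envelope marker. For chlorophyll, think zero for stroma, a quarter for envelope, and 0.7 for thylakoids. An envelope protein should also track its marker closely.

If light shifts your transporter onto chlorophyll and the stromal control stays put, trust the lit plate. If nothing differs, use either. Remember that overlap shows association, while insertion needs biochemical evidence.

Could you salvage Tuesday's cells? Five hours of illumination may do it, though the evidence is thinner. Add cycloheximide at the start to ask whether protein already made can move.

Later, when you cut the transporter into pieces, choose darkness deliberately to ask which pieces leave the envelope. Then illuminate the stromal ones to learn which can finish the trip.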